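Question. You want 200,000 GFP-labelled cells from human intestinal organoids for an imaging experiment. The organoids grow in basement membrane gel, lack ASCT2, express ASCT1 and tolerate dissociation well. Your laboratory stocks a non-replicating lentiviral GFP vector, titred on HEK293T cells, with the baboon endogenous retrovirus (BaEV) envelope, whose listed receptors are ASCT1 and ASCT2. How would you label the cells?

Model answer. The obvious worry is that the gel will keep the vector out, but these organoids can be dissociated first.

More important, the only guide to dose comes from cells that differ from the target in something that sets the result. Such a number carries its source's advantages with it, and predicts too much wherever they are missing. Mice tested alone bury about half the marbles offered, for instance, but a forecast based on them fails for mothers with pups, which bury almost none.

Here the titre includes entry through ASCT2, which the organoids lack, so it probably promises far more labelled cells than we would collect.

Human ASCT1 is a very poor entry receptor for BaEV vectors, although it supports strong cell fusion. In HEK293T cells, three infectious units per cell label over 75% through ASCT2, but only 0.05–0.3% through ASCT1 alone. Organoids may differ, but a thousandfold loss of titre is plausible, and no modest margin covers that. Since only a label is needed, I would use a VSV-G envelope, which needs neither transporter. If BaEV were required, I would first test several doses on these organoids, beside parental and double-knockout controls, counting about 100 positives before sizing the preparation.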